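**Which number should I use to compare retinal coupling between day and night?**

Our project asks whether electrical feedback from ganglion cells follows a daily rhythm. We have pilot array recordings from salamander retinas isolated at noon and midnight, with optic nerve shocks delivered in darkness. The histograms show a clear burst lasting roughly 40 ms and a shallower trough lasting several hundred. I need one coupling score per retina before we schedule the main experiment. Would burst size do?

**Accepted answer**

The usual score counts burst spikes in cells lacking an antidromic response, but those spikes may reflect excitability changes caused by shocking the nerve. A negative bath control does not fix this. You could end up reporting a rhythm in excitability as a rhythm in coupling.

Validate the score at both times of day:

1. In cells firing above 1 Hz, calculate (window rate − baseline)/baseline separately for burst and trough, using the 320 ms before the shock as baseline.
2. Measure those cells again with gap junctions blocked by 100 µM meclofenamic acid. If the trough goes and the burst stays, the drug acted and the burst is unsuitable.
3. In a separate run, check whether 100 µM picrotoxin with 1 µM strychnine also removes the trough.

If both treatments remove it, average the meclofenamic acid-sensitive trough depth within each retina. Call this feedback strength, since it depends on inhibitory synapses as well as junctions.

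The evidence for an intrinsic origin of the burst is sparse and indirect, so leave its cause unsettled.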